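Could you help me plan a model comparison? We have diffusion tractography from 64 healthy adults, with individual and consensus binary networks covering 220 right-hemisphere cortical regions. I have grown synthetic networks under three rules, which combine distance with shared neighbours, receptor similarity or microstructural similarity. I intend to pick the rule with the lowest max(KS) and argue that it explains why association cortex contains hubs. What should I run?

Measure long-range accuracy separately before you pick a winner. Your score responds more to misplaced short edges, through clustering, than to misplaced long ones, although the latter do more to move hubs. All three rules could score well and miss your association hubs.

1. Divide edges into bands at about 30 and 90 mm. For every candidate and band, report shared edges divided by empirical edges, plus the proportion of generated edges that are false. Correlate regional degree ranks with the consensus. Give the long band and this correlation the most weight.

2. Learn what the score means on your consensus. Progressively exchange edges for absent ones of similar length, moving each only once. Do this shortest first, longest first and randomly, averaging about 30 runs. Plot all four KS components and the degree correlation. The evidence for the short-versus-long effect comes from a single network, so you need your own magnitudes.

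3. Add two competitors, one using only distance and one using similarity between spatially smoothed random maps. Meaningless maps can rival biological ones, so receptors or microstructure must do better to earn a mechanistic reading.

4. Compare pairs of your 64 adults at matched parcellation and density. A persuasive rule should fall within their range for both max(KS) and degree correlation. Avoid borrowing thresholds from another atlas, since coarser parcels raise both values.

5. Ask whether each rule can recognize a real long edge. In each 10 mm distance window, take the quarter of region pairs it considers most probable and compare the fraction actually connected with the window's overall density. Look especially beyond 60 mm.

If that last test shows chance performance, revise the rule. Choosing among the same sampled networks with a different score is unlikely to put the hubs right.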